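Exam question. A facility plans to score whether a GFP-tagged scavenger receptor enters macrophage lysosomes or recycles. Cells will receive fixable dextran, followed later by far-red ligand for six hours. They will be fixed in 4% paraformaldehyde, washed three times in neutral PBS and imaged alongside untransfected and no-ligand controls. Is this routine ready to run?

Model answer. Macrophage autofluorescence is the familiar objection, but the untransfected control accounts for it. The untested step is the use of washes to reset conditions behind a membrane. Treatments act only on what they can reach, so sheltered material escapes them. In sputum RNA preparations, for example, bacterial DNA evades a removal column, probably because it remains inside unbroken bacteria.

Here, lysosomal acid might escape the washes and keep GFP quenched while the ligand shines. Delivery would be underestimated and recycling wrongly inferred. Lysosomal GFP can be masked in fixed endothelial cells until detergent is applied, although residual acidity is unproven and macrophages need their own test.

The plan is ready only once it includes permeabilization at neutral pH. Fix parallel dishes for 15 minutes, and expose one set to 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image both identically and compare background-subtracted GFP in dextran-positive compartments. Signal that emerges demonstrates masked delivery. If both sets stay dark, use anti-receptor staining and lysosomal protease inhibitors before scoring the receptor as recycled.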